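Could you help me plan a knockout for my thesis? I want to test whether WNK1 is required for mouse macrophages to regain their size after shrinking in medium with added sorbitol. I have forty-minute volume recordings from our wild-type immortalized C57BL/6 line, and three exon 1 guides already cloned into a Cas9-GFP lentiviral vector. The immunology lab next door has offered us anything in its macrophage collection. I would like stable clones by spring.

Ask your neighbors for an immortalized line without ASC, NLRP3 or caspase-1, and make the knockout there. Your own line will probably return only wild-type and heterozygous clones. WNK1 helps replenish chloride and potassium, and its absence promotes inflammasome activation, which is thought to destroy nulls as they grow out. Your sorbitol assay can do without that machinery.

Begin by repeating your recordings in the borrowed cells to establish that they recover from shrinkage. Next, transduce them, sort the GFP-positive population and expand about 35 single clones. Roughly seven may be null, although that estimate is loosely supported and your first screen should replace it. Sequence the target and confirm that the protein is absent, transferring a gradient gel overnight in the cold.

Run several nulls against control clones derived from the borrowed line, with propidium iodide present to flag damaged cells. Hypertonic recovery is untested in this system, so treat the outcome as open.

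If your committee wants an intact inflammasome, add primary macrophages from homozygous floxed Wnk1 LysM-Cre mice, which require no cloning.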